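An enzyme that cuts a highly methylated pectin fastest is easily credited with a taste for methyl groups. But commercial pectins also differ in chain length, and shorter ones are often cut faster, although that link is only a correlation. The favoured product may simply be the most fragmented.

Likewise, a program that predicts protein interactions can top a ranking by guessing that proteins bind themselves. Such guesses are right unusually often, so it scores well while finding hardly any new partners. In both cases, a second trait feeds the score, and the contenders have unequal shares of it.

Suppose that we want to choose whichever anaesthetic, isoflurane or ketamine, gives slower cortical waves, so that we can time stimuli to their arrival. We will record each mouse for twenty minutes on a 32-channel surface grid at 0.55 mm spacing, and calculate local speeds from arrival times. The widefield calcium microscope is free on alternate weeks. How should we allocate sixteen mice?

Here too we are ranking by a derived number, in conditions that may differ in something else that raises it. Speed corresponds to cleavage rate or accuracy, and fine wave structure to chain length or self-binding guesses. A coarse grid makes complex waves look faster and more planar, probably because differently oriented timing gradients partly cancel, and speed is the inverse of what remains.

Isoflurane waves tend to be more complex, and can overtake ketamine's in apparent speed, so more mice could merely strengthen a wrong choice. Self-binding guesses can be counted in the existing list, but planarity on this grid cannot expose what the grid has smoothed away. Some mice must therefore go to imaging first.

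1. Image both conditions at about 0.05 mm resolution, at the intended doses.
2. Downsample the signals in stages to 0.55 mm, detecting waves afresh each time.
3. Plot speed and planarity against spacing.
4. Commit the remaining mice to the grid if its ranking persists toward finer spacing. If the curves cross, record the ranking as scale-dependent.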